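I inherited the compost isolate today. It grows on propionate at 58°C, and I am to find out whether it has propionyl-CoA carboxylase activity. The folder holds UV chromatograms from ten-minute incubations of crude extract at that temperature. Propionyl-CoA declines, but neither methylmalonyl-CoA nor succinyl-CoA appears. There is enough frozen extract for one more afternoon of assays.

What would I see if the enzyme worked? Possibly these very traces. At 58°C, the extract could split methylmalonyl-CoA almost as soon as it forms, leaving an acid that is invisible at 260 nm. I am tempted to chase succinate, but the mutase may never get any substrate. My remaining extract should go toward finding methylmalonate itself.

I will use 100 mM Tris at pH 7.8, with 1 mM propionyl-CoA, 40 mM [¹³C]bicarbonate, and ATP, MgCl₂ and dithioerythritol at 5 mM each. One control will lack ATP and another propionyl-CoA. After 0, 5 and 10 minutes at 58°C, I will stop aliquots and blow them dry with nitrogen. I must keep hot acid away, since it could decarboxylate my product.

For GC-MS, the residues need half an hour at 70°C in equal volumes of MTBSTFA and dry acetonitrile. I want the m/z 290 signal, less about 24% of 289 for natural isotopes. Succinate shares those masses, so I need standards of both acids. If labeled methylmalonate climbs only in the complete mixture, I can report activity, though not yet a rate.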